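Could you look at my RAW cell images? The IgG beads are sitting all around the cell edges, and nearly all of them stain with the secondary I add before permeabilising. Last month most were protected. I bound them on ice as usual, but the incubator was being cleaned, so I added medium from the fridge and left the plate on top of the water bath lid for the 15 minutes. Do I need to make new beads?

Probably not. From your description, the cells simply never warmed up. Beads that stain before permeabilisation are still outside, and good binding suggests that the IgG is fine, especially if that's what your secondary recognises. Engulfment is very slow below about 20°C, and fridge-cold medium on a bath lid won't get near 37°C in 15 minutes.

Repeat with the same beads:

- Bind on ice as usual, wash, then add medium already at 37°C.
- Use the incubator, or put the plate base in direct contact with 37°C water, with 20 mM HEPES in the medium if you're working without CO2.
- Fix at 15 and 30 minutes, and keep one coverslip on ice as your all-outside control.

If most beads are protected again, you're done. If they still stain, check whether the secondary is getting into the cells, since fixation alone can make membranes leaky. Stain live cells on ice for 5 to 10 minutes, wash, then fix in methanol-free 4% formaldehyde.

If the beads really remain outside after proper warming, try a lower-passage vial of RAW cells, and compare freshly coated beads at that point. Keep the current images, as they're a handy reference for bound but uneaten beads.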